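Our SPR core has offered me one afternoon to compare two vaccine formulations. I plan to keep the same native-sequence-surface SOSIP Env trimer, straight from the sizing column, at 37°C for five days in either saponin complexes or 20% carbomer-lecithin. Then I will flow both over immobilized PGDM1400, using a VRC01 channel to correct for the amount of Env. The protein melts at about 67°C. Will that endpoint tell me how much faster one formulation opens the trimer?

Accepted answer: Probably not. The saponin sample should keep half or somewhat more of its binding, but carbomer-lecithin can erase both signals by day three, despite that melting temperature. Your correction would then divide noise by noise.

Stagger the incubations so that 2, 6, 12, 24, 48 and 72 hour samples finish together, and include a fresh mixture. Dilute the oldest minimally. Express each channel as a percentage of its own untreated starting response, within the linear range. Few trimers have been examined this way, so check yours by native gel too.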